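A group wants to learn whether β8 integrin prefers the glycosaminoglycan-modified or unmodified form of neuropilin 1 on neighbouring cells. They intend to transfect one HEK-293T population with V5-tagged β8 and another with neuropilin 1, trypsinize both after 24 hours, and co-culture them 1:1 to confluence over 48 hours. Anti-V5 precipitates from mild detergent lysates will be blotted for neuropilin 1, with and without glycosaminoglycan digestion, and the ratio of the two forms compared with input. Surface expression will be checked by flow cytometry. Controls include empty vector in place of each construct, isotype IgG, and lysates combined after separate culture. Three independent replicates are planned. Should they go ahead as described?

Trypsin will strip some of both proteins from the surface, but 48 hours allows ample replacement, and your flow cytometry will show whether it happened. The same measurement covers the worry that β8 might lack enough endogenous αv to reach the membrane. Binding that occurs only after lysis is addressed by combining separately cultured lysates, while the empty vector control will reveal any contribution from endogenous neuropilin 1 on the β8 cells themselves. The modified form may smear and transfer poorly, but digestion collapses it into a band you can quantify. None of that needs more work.

On paper, then, the design should detect the complex, and no amount of inspection would suggest otherwise. What changes my advice is an empirical quirk of this pair. β8 in 293T cells may pull down neuropilin 1 from a neighbouring cell only when extra neuropilin 1 is expressed in the β8 cell too. Support for this is limited, and how it works is not established. If it holds for you, the planned precipitates would contain no measurable neuropilin and yield no glycoform ratio.

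Go ahead only with an additional mix. Co-transfect the bait population with V5-tagged β8 and neuropilin 1, and give the neighbours neuropilin 1 with its own cytoplasmic tag, placed to spare the binding motifs. Combine them 1:1 at 24 hours, culture for 48 hours, and probe for that tag, which reports only protein from the neighbours.

A single trial beside the original mix will show whether co-expression is needed. Require the tag signal to exceed both empty-vector neighbours and separately grown, combined lysates, then use the mix that passes for the digestion comparison.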